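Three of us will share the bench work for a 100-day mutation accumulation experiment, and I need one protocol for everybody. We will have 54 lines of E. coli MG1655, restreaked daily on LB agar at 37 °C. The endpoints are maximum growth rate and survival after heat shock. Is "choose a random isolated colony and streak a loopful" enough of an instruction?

It leaves open which part of the colony gets transferred, and that affects both endpoints. Under your conditions, lines repeatedly picked from the center grow more slowly and survive heat and ethanol better than lines picked from the edge. Single-cell bottlenecks do not prevent this, and freezing and regrowth do not erase it.

Have everyone transfer from the whole colony, which samples cells in proportion to their abundance. Expect growth rates between those of edge and center lines. Agree on the timing too, because between 8 and 24 h, older colonies give a larger average growth rate loss per transfer. Post these instructions at the bench:

1. Begin all 54 lines from one colony, and freeze that ancestor.
2. Draw a cross on each plate before spreading, and use the colony closest to it.
3. Harvest 24 h after plating, including weekends.
4. Put the entire colony into PBS, mix well, and spread a dilution that yields single colonies.
5. At transfers 50 and 100, freeze every line in 25% glycerol at −80 °C.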